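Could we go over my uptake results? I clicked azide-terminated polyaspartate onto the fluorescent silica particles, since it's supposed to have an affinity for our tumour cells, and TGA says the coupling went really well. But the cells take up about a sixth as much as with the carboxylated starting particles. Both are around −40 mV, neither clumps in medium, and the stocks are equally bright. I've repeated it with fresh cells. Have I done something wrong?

Probably not. The likeliest explanation is that your coupling worked and produced a stealth coating. Densely end-grafted polyaspartate may form a hydrated, negative brush that hinders membrane contact, whereas carboxylated silica adsorbs serum proteins and is often taken up readily. Matching zeta potentials don't make those surfaces equivalent. Also check how the affinity was originally shown, because chains adsorbed flat on a cationic layer can present many side chains together and may bind where tethered ones shield. The effect depends on the polymer, particle and cells, so it needs confirming in your system.

I'd try the following.

1. Vary the grafting density, using roughly a tenth, a third and all of your current loading. Uptake recovering as coverage falls supports shielding, but only suggests targeting if it beats the controls. Include the alkyne intermediate to catch any effect of the linker.
2. Compare both particles for two hours with and without serum. If the gap narrows without serum, adsorbed proteins explain much of the starting particles' advantage.
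3. Wash the particles further and retest. TGA also counts unbound polymer, which could compete for binding. Include an EDTA wash if you used copper.

If targeting is the goal, I'd coat the carboxylated particles with poly-L-arginine and then adsorb polyaspartate, confirming charge reversal at each step and checking that uptake beats the starting particles. Run a non-tumour line alongside all of them, since lower uptake can still be useful if it is more selective.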